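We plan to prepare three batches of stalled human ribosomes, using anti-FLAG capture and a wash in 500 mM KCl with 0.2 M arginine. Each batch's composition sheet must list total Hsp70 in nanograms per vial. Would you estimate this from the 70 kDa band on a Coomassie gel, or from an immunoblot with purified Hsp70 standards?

Both methods pool everything recovered, wherever it was attached. Such totals overstate association when they are credited to one location, just as phage stuck outside a cell inflate a count of phage taken in. Your preparation invites that mistake, because the wash can remove the 40S subunit, and the remaining Hsp70 probably sits on an exposed ribosomal protein instead of the nascent chain.

The error arises only when you claim a location, though, and your sheet asks for nanograms per vial. Hsp70 on the ribosome belongs in that figure as much as Hsp70 on the chain does. Mapping its contacts could not change the entry.

Choose the immunoblot, since a stained band may contain other proteins of similar size. Denature an aliquot of each batch, run it beside a dilution series of the standard, read within the linear range, and scale to the vial's volume.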